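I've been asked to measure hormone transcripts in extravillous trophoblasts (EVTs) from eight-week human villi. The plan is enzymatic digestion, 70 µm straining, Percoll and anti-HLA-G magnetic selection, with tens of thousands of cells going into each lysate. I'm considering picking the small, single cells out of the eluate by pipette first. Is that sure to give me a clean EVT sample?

No. Picking works at small scale, but its completeness, EVT loss and practicality for bulk lysates aren't established. Still, lysing everything is risky, because this selection can retain multinucleated syncytiotrophoblast fragments whose abundant CGB transcripts I would credit to EVTs.

I'll first examine about 600 objects in a Hoechst-stained aliquot, distinguishing syncytia from clumps. If fragments appear, I'll compare CGB by qPCR in whole eluate and picked mononucleated cells. If they matter and are too numerous to pick, I'll try a strainer of about 20 µm, then recount both fragments and EVTs.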